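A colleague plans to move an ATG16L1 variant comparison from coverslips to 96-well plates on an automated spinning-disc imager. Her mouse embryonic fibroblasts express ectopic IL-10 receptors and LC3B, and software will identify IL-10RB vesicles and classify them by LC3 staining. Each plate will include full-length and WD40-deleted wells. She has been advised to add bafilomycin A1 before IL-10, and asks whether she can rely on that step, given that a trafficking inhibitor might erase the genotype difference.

Yes, she can rely on it in these cells. Pretreatment gives substantial IL-10RB/LC3 overlap with full-length ATG16L1, and overlap stays lower without the WD40 domain. Why the difference survives the drug is unknown, but it does. Leaving the drug out is the greater risk, because IL-10 alone produces barely any overlap and an automated imager would simply record that weak signal in more cells.

What she cannot take as fixed is the best dose or schedule. Her first plate should run as follows.

1. Expose every genotype to 75–100 nM bafilomycin for one to two hours. Add IL-10 to 50 ng/ml for 30 minutes, with no washout. Stagger dispensing so that all wells have equal exposure.

2. Reserve wells of each line for the drug without cytokine.

3. Fix and stain. One suitable route for ectopic LC3B is 100% methanol at −20°C for five minutes, followed by antibodies.

4. Have the software export two values per cell, namely the fraction of receptor vesicles with LC3 and the total receptor vesicle count. The deletion line has fewer early receptor vesicles with or without the drug, so reduced overlap does not necessarily indicate a defect specific to LC3.

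5. Rerun the analysis with one channel displaced to obtain chance overlap. If drug-only wells contain as many LC3-positive receptor vesicles per cell as stimulated wells, she should not call the signal ligand-induced.

6. Confirm that her conditions separate the two control lines, adjusting concentration or time if necessary.

With those conditions set, she should pretreat the whole panel, normalise within each plate as (variant − deletion)/(full-length − deletion), and head the results column "overlap under bafilomycin".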